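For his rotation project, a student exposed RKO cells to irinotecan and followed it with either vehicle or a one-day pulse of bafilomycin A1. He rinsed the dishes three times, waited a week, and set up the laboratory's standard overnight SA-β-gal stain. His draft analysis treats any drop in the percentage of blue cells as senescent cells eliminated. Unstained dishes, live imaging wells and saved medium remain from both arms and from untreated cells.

This analysis cannot establish elimination. Rinsing and waiting do not guarantee that the lysosomal enzyme recovers, and a week after bafilomycin, enlarged cells with high p21 may barely stain. A bright LysoTracker signal would offer no reassurance, since it can return while the stain stays absent.

He should define senescence without the blue color. In the imaging wells, he should label with EdU for 24 hours and score unlabeled cells whose size and p21 both exceed the 95th percentile of untreated cells. The spare dishes should be counted, fixed in 70% ethanol and analyzed with propidium iodide and RNase. Dividing cells above 4C by all intact singlets gives the polyploid fraction, and multiplying by the count gives the number per dish. If polyploidy is scarce, imaging should decide.

IL-8 and VEGF secretion per cell would add support, and death should be measured directly. Evidence for this interference rests largely on one doxorubicin-treated line, so he should check it here. Agreement between stain and score in the vehicle arm, with only the stain collapsing after bafilomycin, would point to interference.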